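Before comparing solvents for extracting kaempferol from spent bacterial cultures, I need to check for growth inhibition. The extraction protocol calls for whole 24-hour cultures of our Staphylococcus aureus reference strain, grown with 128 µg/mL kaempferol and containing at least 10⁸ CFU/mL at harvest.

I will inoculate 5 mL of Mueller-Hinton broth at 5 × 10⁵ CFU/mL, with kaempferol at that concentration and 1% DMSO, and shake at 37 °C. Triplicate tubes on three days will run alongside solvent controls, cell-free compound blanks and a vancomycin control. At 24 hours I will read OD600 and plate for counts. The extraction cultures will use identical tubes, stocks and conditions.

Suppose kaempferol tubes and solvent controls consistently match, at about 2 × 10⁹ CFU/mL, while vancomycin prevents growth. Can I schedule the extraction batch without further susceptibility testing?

Kaempferol is poorly soluble in water, and at 128 µg/mL in 1% DMSO some may precipitate and scatter light, making an inhibited culture look dense. My cell-free blanks would correct for that only approximately, since precipitation can differ when bacteria are present. But crystals cannot form colonies, and the harvest requirement rests on plate counts. Staphylococcal clumping would make those counts too low, so it could not produce a false pass either.

Could cells held in check by kaempferol recover once diluted onto agar? They could, but mere survival would give me something near the inoculum of 5 × 10⁵ CFU/mL. Reaching 2 × 10⁹ takes a 4,000-fold increase, or about twelve doublings, in the tube. A contaminant is an unlikely source of counts that match the solvent controls in triplicate on three days, and the vancomycin tubes show that the setup can reveal inhibition.

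A single reading at 24 hours could hide slower early growth, because a delayed culture can catch up once the controls reach their plateau. The dissolved concentration might also fall well below the nominal one through precipitation, binding or degradation. Both possibilities would matter if I wanted to claim that kaempferol has no activity against this strain. What I need, though, is enough viable cells at 24 hours after adding the specified amount. The extraction cultures will use identical tubes, stocks and conditions, so any delay or loss of exposure is already reflected in my counts. Because I will extract whole cultures, precipitated or cell-bound compound also stays in the material on which I compare solvents.

A dilution series or growth curve would tell me more about susceptibility, but neither could overturn a direct measurement of the harvest I plan to use. With a twentyfold margin over 10⁸ CFU/mL, reproduced across three days, ordinary batch variation is very unlikely to leave me short. If the results come out as supposed, I will schedule the extraction batch without further susceptibility testing.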